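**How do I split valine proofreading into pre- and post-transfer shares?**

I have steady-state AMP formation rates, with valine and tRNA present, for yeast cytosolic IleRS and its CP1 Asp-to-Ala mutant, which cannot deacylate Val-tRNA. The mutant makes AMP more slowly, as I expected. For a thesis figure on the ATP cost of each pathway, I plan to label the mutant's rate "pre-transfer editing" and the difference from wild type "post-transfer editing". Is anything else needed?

Yes, you need the mutant's rate of Val-tRNA formation. Your subtraction assumes that the mutation removes deacylation and leaves everything else running at full speed. However, that remote substitution can also slow synthesis, and with the yeast enzyme you should expect steady-state charging to be severalfold slower. Some of the missing AMP may simply reflect fewer turnovers, which your figure would credit to post-transfer editing.

Run parallel reactions with the mutant under identical conditions, following AMP in one and Val-tRNA in the other. Divide each initial rate by the enzyme concentration, then calculate k(AMP)/k(Val-tRNA).

A ratio near one means that each AMP is accounted for by a charged tRNA, so there is no detectable pre-transfer editing. If it is clearly higher, the editing rate is k(AMP) − k(Val-tRNA). Add a reaction without tRNA to see whether that editing depends on tRNA.

Report these as properties of the mutant. Don't scale them up by an assumed slowdown to obtain wild-type shares, because the mechanism of the slowing is unknown.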